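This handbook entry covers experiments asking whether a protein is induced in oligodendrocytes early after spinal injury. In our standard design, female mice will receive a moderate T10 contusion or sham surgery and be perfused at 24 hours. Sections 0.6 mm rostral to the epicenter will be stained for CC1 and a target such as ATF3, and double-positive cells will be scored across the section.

1. Score grey and white matter separately. Injured grey matter neurons become CC1-positive under these conditions, so neuronal ATF3 can pass for oligodendrocyte induction. Shams do not reveal this.
2. Use CC1 for white matter, where neuronal bodies are scarce. Include injured tissue without primaries to reveal background.
3. To assess grey matter, pair CC1 with non-mouse anti-NeuN on injured and sham sections. Also treat large, pale-nucleated cells as neurons, because NeuN can fade after trauma.
4. Withhold only CC1 from adjacent sections, matching secondaries and exposure, to see whether signal depends on it. Trust CC1 alone only when this channel is dark, neurons are unlabelled and small glia stain well.
5. If neurons label, require SOX10 too, using a non-mouse antibody. Neurons lack SOX10, so this should work, although it awaits validation here.
6. If the omission slide shows signal, claim lineage only, because SOX10 includes precursors. Rule out autofluorescence, try blocking mouse IgG and recheck.
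7. Record unconfirmed grey matter cells as unresolved and possibly neuronal, and base the oligodendrocyte conclusion on white matter.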